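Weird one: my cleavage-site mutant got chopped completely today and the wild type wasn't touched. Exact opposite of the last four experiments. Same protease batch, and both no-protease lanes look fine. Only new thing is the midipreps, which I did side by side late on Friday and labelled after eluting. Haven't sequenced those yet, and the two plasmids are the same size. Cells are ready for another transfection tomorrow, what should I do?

You almost certainly swapped the two midipreps. A clean reversal after four consistent experiments fits tubes labelled after elution, and a protease or DNA quality problem wouldn't make the mutant sensitive and the wild type resistant at once.

Send both preps for sequencing today. Whole-plasmid sequencing is ideal, but a Sanger read from a primer 100 to 200 bases from the site will settle it, and double peaks would reveal a substantial mixture. Mark the tubes A and B, keep the original labels legible, and don't rename anything until the reads are back.

If the mutation creates or destroys a restriction site, you can have an answer in about two hours. Digest 300 to 500 ng of each, ideally beside a verified plasmid. Otherwise, a gel won't distinguish them.

For tomorrow, use the old preps if you have enough, and include the new ones in spare wells. If the old DNA is gone, go ahead with A and B, each with and without protease, and assign their identities from the sequencing. You're transfecting both anyway, so there's no need to waste the cells. I'd only split them and wait if the experiment is expensive or treats the two constructs differently.

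If sequencing confirms the swap, relabel the tubes and any aliquots, record the correction, and check any glycerol stocks made from Friday's cultures. Today's experiment then agrees with the other four, and you can keep it on the strength of the sequences.

If the labels turn out to be right, the swap probably happened during transfection, harvesting or loading, or the blot was flipped. Check its orientation against the ladder, then rerun any leftover lysate to test for a loading error. Tomorrow's transfection will cover the earlier steps. Should either prep look mixed, retransform and prepare fresh DNA from a single sequenced colony, labelling the flask, column and collection tube before you start.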